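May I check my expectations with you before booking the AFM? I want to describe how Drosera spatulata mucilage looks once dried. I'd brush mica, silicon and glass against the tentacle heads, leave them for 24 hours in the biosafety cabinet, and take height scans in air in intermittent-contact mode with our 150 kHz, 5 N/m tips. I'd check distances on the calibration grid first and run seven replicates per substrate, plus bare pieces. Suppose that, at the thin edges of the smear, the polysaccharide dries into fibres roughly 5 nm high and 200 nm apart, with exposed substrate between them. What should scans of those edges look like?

Height alone carries no chemical identity, so it is fair to ask whether something else could draw a similar pattern. Brushing can leave streaks and cell debris, and the secretion's salts and small solutes dry down with the polymer. These would mostly give parallel smears, lumps or crystals, while polishing scratches and cabinet dust would also appear on your bare pieces. To mislead you, they would have to form similar fine strands on all three substrates, only where mucilage was applied, which is unlikely. Brushing and drying may align or bundle the fibres, but that is part of the dried appearance you want to describe.

The other concern is that mucilage holds water, so it may remain tacky after 24 hours and be dragged or compressed by the tip. That matters most in the thick centre. Fibres a few nanometres high are supported by a hard surface, and a 5 N/m lever in gentle intermittent contact should leave them in place. Compression and adsorbed water might shift apparent heights by roughly a nanometre, well short of erasing them. Agreement between trace and retrace, and a pattern that stays fixed to the sample when you rotate the scan, will show that the tip is behaving.

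I would book the instrument. Scans 2–5 µm across should show a loose network or array of ridges, about 5 nm high or slightly less, separated by flat gaps of around 200 nm and merging into thicker film towards the centre. With a tip radius of roughly 10 nm, the fibres will look at least about 20 nm wide, so trust their height and spacing more than their width. Mica and silicon should give the cleanest images, with glass grainier but still readable, and coverage may vary with wetting. Flatten the images using the exposed substrate, and describe the ridges as dried mucilage fibres consistent with polysaccharide.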